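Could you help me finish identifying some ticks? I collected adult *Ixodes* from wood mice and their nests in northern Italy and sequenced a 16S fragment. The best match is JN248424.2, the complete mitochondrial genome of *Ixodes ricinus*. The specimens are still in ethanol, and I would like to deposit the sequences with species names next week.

Adults in rodent nests are unusual for *I. ricinus* but typical of *I. acuminatus*, which is what the 16S region of JN248424.2 matches despite its label. Even perfect identity to that mitogenome would therefore mislead you.

Before depositing, gather 16S from independently identified vouchers of both species and other local rodent ticks, filling any gaps yourself. Align just your amplicon, build a bootstrapped tree, and see which verified group contains your ticks and that record. Submit that name if morphology and COI agree, allowing for the proposed synonym *I. redikorzevi*.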